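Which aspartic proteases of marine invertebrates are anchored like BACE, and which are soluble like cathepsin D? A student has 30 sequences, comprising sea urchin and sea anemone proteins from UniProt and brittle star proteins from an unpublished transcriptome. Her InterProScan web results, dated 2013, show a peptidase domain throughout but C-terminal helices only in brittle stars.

A reported helix requires both a detectable segment and a predictor that ran. Around 2013, exact UniProt matches apparently received stored results that silently excluded TMHMM, reportedly because of licensing. Hence her blanks mean either "no helix" or "never tested", and cannot establish solubility.

Separating these cases requires a new calculation. She should run TMHMM directly, or break the exact match with one conservative substitution in a working copy, avoiding termini, hydrophobic segments and catalytic motifs.

Since the mechanism is inferred, she should also submit human BACE1 unchanged and altered. A helix appearing only after alteration confirms the omission.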